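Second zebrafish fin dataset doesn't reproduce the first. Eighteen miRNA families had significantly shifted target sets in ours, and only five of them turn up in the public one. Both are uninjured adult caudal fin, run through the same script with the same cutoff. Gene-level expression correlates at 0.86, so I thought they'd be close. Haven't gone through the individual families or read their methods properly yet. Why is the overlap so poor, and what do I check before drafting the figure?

My best bet is that the cutoff is exaggerating the disagreement. Target set shifts are usually small, so families can pass in one dataset and narrowly miss in another, especially if it is shallower or has fewer replicates. The 0.86 correlation mostly reflects abundant genes being abundant in both, and says little about such subtle shifts.

Check this first by plotting each family's effect size in one dataset against the other, with your eighteen highlighted. If the missing thirteen lie near the diagonal, the result largely reproduces. If they keep their direction but are smaller, suspect noisier public data, plus the usual inflation of effects selected for significance. If they scatter around zero or reverse, the disagreement is real.

In that case, the next suspect is a technical difference. Read their methods for poly(A) selection versus ribosomal depletion, 3' versus full-length sequencing, and RNA quality. These create length and GC biases that mimic targeting, because long UTRs carry more sites for everything. Plot the gene-level difference between datasets against UTR length and GC content, and if there is a trend, use matched non-targets as background. Also requantify both with one annotation and a shared set of expressed genes, since the same script can still be testing different genes.

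Then consider biology, particularly how much fin was taken, and the age, sex and strain of the fish. Epidermal, bone and pigment markers will help reveal differences in tissue composition. Check too whether your eighteen include families with overlapping seeds, as several hits may be one signal.

If "shifted" includes both directions, count the overlap separately for lowered and raised sets. Within one mammalian profile, lowered targets suggest an abundant miRNA, but raised targets don't mark one as especially scarce and may just reflect genes with long, GC-poor UTRs. That is less certain in zebrafish, so check any raised families against the matched background and fin small RNA data before interpreting them.

For the figure, I'd show the effect size scatter with its correlation and label the shared families with lowered targets as the strongest findings, provided they survive the matched background. Describe those agreeing only in direction as consistent, and those that disagree as unreplicated. If it stays ambiguous, uninjured controls from another fin regeneration study make a handy third dataset.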